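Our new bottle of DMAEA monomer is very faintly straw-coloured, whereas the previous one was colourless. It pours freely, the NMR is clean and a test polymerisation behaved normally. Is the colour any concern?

No, a faint straw colour is no concern, and I'd use the bottle as normal. Amine-containing monomers often pick up a tint from traces of oxidation products, and it takes very little to be visible. Free pouring argues against appreciable polymer, the clean NMR rules out significant hydrolysis, and your test polymerisation is the most relevant check of all.

Carry on with your usual inhibitor removal. Passing just the amount you need through a short plug of basic alumina immediately before use often takes out some of the colour too. Vacuum distillation would only be worth the trouble if you needed an especially colourless product for optical work.

Keep the bottle cold, dark and tightly closed, and let it reach room temperature before opening, because condensation will hydrolyse the ester. Leave air in the headspace, since the usual inhibitor, MEHQ, needs oxygen to work. Open it in the fume hood, as DMAEA is corrosive and very toxic by inhalation.

Write the opening date and current colour on the label for comparison later. I'd only recheck it if it darkened markedly, thickened, turned cloudy or began giving unusually long induction periods.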